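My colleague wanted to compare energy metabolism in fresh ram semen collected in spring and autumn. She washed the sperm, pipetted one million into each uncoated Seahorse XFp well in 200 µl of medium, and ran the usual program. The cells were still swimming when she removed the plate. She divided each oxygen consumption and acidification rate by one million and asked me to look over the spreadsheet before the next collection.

An XFp rate comes only from cells inside the 2 µl chamber formed during a reading. With an even suspension, that was about 10,000 of her million sperm. Her per-cell values are therefore roughly 100-fold too low. Rescaling cannot rescue readings close to background, so I recommend repeating the assay with more cells.

She can leave them unattached. For mouse sperm, about 8 × 10⁶ per well gives steady rates for roughly 50 minutes, with mixing replacing the oxygen used in each reading. That load has not been established for rams, so she should adapt the mouse procedure as follows.

1. Prepare 100 × 10⁶ sperm/ml with wide-bore tips. Dispense 80 µl for eight million cells, and include lower and higher loads among the six uncoated wells. Reserve two blanks.
2. Centrifuge for one minute at 1,300 × g, reverse the plate and repeat.
3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's at pH 7.4 and 37°C, with NaCl in place of HEPES and bicarbonate. Give the blanks medium alone.
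4. Equilibrate for 12 minutes. Set mixing, waiting and measuring to two, one and three minutes, respectively.
5. Average readings three through six, ignoring the unsettled first pair.
6. To obtain basal rates, subtract the oxygen consumption that persists with 1 µM each of rotenone and antimycin A, and the acidification that persists with 50 mM 2-deoxyglucose. Some acidification comes from respiratory CO₂.
7. Mix each finished well, count 10 µl, and divide its rates by (sperm per µl × 2 µl).

She should choose a load that reads well above the blanks, does not drift and allows raw oxygen to recover every cycle. Incomplete recovery calls for longer mixing or fewer sperm. She should also look for cells collecting on the bottom, which would exaggerate the corrected rates.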